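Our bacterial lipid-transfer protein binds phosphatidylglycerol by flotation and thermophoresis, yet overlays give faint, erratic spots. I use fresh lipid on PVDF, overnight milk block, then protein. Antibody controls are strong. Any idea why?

I'd suspect the overnight block first. Blocking before adding protein can make PG spots faint and erratic, possibly because bulky blocking proteins cover the head groups. Put the dried membrane straight into fresh 3% fatty-acid-free BSA in PBS with 0.1% Tween 20, already containing 1 to 5 µg/mL protein, and rock for 1.5 hours at room temperature. Your protein can then compete for the lipid while BSA coats the membrane.

Milk also brings its own lipids and lipid-binding proteins, so keep it out of the antibody solutions too, and a long soak gives PG time to leach off. Spot about 0.1 to 5 nmol of PG, dry it for an hour, and avoid wetting the PVDF with methanol afterwards, since that dissolves the lipid. Nitrocellulose avoids the wetting problem and often gives more even spots, but compare both blocking orders if you switch.

The other strong possibility is that the protein is doing its job. Many transfer proteins enclose the acyl chains in a cavity and bind the membrane only briefly, so yours could extract PG and leave with it in the wash, or struggle to reach it in a dried film. Either would fit good flotation and thermophoresis results. If spots stay faint, try probing for 20 to 30 minutes, followed by brief washes without Tween, which can strip both lipid and weakly bound protein.

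Blocking order may not matter for every protein, so run milk-preblocked, BSA-preblocked and combined BSA strips with equal probing times and one exposure, each with duplicate PG spots and a PC control. Improvement only on the combined strip implicates the order, while improvement on both BSA strips implicates milk. Take additional strips through each block, with and without protein, and stain them with primuline against an untreated strip. Lipid loss without protein implicates the block or washes, while extra loss with protein suggests extraction, although a small amount would escape detection.

If these changes don't fix it, I'd stop doing overlays. They often suit transfer proteins poorly, and a faint spot doesn't undermine two solution assays. Get specificity from flotation, comparing PG with cardiolipin and another anionic lipid at matched charge, then test function with a donor-to-acceptor vesicle transfer assay using fluorescent PG.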